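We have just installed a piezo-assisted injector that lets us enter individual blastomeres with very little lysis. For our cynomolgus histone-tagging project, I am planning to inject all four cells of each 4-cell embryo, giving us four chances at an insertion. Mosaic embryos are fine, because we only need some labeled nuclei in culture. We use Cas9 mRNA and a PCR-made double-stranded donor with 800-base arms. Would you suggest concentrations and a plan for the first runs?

Use the new injector on zygotes. With n independent cells, the chance of a positive embryo is 1 − (1 − p)^n, so four attempts help only if the per-cell probability p holds up. In cleaving cynomolgus embryos it appears to fall enough that four cells yield less than two, and two much less than one. Gentler entry is no reason to expect the benefit that mice get from later injection.

Begin checking about six hours after sperm injection, and introduce 1–3 pl once both pronuclei are visible. Set the donor and Cas9 mRNA to 100 ng/µl each and the sgRNA to 50 ng/µl. To favor homologous repair, silence POLQ transiently with 100 ng/µl CasRx mRNA and three or four guides at 50 ng/µl each.

Run sibling embryos with control guides on at least three occasions. Verify silencing by quantitative RT-PCR, tally labeled blastocysts per injected embryo, and sequence both insert boundaries.

This stage preference has not been widely tested. If you try four cells on your rig, include concurrent zygotes and switch only if the later group wins.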